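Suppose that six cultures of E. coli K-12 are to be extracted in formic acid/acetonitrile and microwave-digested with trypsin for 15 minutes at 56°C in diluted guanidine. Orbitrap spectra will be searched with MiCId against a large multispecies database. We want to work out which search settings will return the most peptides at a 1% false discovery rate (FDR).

Picture each protein as a row of segments separated by trypsin sites. A peptide spanning s segments contains s − 1 uncut sites. A search with missed-cleavage limit L therefore scores it only if s − 1 ≤ L.

The usual L = 2 reaches three segments. This preparation, however, leaves many peptides spanning four to six. They can be fragmented perfectly well, but their sequences never become candidates. It follows that the results at two contain none of them and cannot tell us how common they are.

Reaching six segments requires L = 5, along with mass, length and charge settings that accept large peptides. A 6,000 Da ceiling works. Extra candidates bring more chance matches, but here the recovered peptides far outweigh that cost. Expect two to three times as many identifications at the same FDR, whereas stopping at three forfeits about a third.

Nothing in this argument makes five the optimum. Start there, search representative runs at two, three, four and five with everything else fixed, and go higher if the peptide count is still rising.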